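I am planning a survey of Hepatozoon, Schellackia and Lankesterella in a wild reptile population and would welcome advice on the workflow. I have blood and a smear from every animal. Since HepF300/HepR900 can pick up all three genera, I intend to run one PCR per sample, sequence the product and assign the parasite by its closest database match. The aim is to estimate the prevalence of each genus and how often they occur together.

Budget for a second assay, because one sequence per animal cannot deliver those estimates. Given a mixed infection, this pair tends to amplify Schellackia or Lankesterella over Hepatozoon, even when they are scarce in blood. The read can look pure, and you would undercount both Hepatozoon and co-infections.

First, let any Schellackia or Lankesterella read establish that genus alone, leaving the Hepatozoon question open.

Second, follow up each such animal with hemogregarine-specific primers, such as HEMO, or with melt-curve qPCR. Finding gamonts on its slide also demonstrates hemogregarine infection. An empty slide settles nothing, so "not detected" needs an independent molecular negative.

Third, use qPCR throughout if funds allow, as light infections may cost you more detections than masking does. Confirm extra melt peaks by sequencing, and remember that finding only Hepatozoon does not rule out the others.

Finally, combine verified positives across methods. With P positives and U open cases among N animals, give detected prevalence as P/N to (P+U)/N.

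The preference rests on few observations, so test your assays on defined mixtures beforehand.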